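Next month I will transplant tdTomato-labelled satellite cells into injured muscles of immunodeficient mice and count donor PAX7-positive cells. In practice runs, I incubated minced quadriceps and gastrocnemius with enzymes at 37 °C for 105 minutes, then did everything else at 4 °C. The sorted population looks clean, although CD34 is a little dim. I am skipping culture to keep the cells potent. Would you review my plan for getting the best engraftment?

Your precautions begin only after 105 minutes at 37 °C. By minute 40, digestion has already activated p38 and JNK, which push satellite cells to activate or die. Neither later cooling nor skipping culture undoes this, and dim CD34 fits that picture.

The main change is to have both kinases inhibited throughout. On the morning, add 10 µM SB202190 and 2.5 µM SP600125 to the enzyme mix and to the holding, lysis, antibody, sort and collection buffers. Harvest and wash buffers get a tenth as much.

Next, shorten the incubation. Pause at 20 minutes, let the tissue settle and pipette the upper phase into ice-cold holding buffer. Replace the enzyme mix, continue for 20 minutes and pool.

Rehearse once beside a vehicle control. You should see less phospho-HSP27 and phospho-c-JUN, brighter CD34 and more live cells per gram. An initial drop in PAX7 protein is still normal.

Expect more donor stem cells, probably through improved survival or expansion. The transplant evidence rests on few animals, so include vehicle-prepared grafts at the same cell dose.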